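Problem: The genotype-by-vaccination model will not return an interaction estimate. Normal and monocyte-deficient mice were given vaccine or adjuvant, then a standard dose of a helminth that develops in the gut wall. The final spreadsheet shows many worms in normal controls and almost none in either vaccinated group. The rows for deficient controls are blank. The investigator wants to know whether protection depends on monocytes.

Likely cause: Check the animal records for deaths or culls. H. polygyrus larvae break back into the lumen around days 7–9, and unvaccinated CCR2-deficient mice can then die with intestinal bleeding, even after an ordinary 200 larvae. Their vaccinated counterparts can survive and clear the infection. An interaction cannot be estimated from the three remaining groups.

To rescue the present data:

1. Enter the missing group as unavailable. Zeros would imply that it cleared its worms. Counts from a few survivors may also mislead.
2. Make the burden difference between the two vaccinated groups your main result, and give its confidence interval. Infected normal controls show that the inoculum worked.
3. Calculate protection as 1 − (vaccinated mean / control mean), stating that the control mean comes from wild types.
4. Display survival next to the counts.
5. Verify the cell deficit in intestinal tissue and inspect the wall for living worms.

To prepare a repeat:

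1. Try the challenge in a few unvaccinated deficient animals. The mortality is poorly documented and may vary with colony, microbiota and dose. With clodronate, add vaccinated and uninfected depleted animals, since even vaccinated mice may die.
2. Set humane endpoints in advance. Follow weight, pallor, posture and faecal blood closely over days 6–10, and examine casualties for bleeding.
3. If losses occur, collect the vulnerable group and matched comparators on days 5–6. This captures establishment and recruitment, but is too early for expulsion.
4. Consider a lower dose for every group, piloted separately. Restore the interaction test only if all four remain largely intact.

Interpretation: Almost no worms in either vaccinated group means that clearance can proceed without the disrupted pathway, though other macrophages may contribute. The deaths suggest a separate role in surviving infection, whose mechanism is unknown.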